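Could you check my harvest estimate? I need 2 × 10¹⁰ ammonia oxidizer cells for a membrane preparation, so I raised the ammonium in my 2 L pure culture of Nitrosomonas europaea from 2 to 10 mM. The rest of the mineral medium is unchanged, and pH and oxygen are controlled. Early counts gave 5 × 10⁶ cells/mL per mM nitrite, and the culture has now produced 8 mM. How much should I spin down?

Nitrite tracks cell number as long as the yield per ammonia oxidized stays constant. That can fail in pyruvate-dependent archaea, which use up their peroxide scavenger and may keep oxidizing after growth stops. Your organism, however, is a bacterium with its own catalase and needs no pyruvate, so there is no scavenger to scale with ammonium.

Use your calibration as usual. Multiplying 8 mM by 5 × 10⁶ gives about 4 × 10⁷ cells/mL, so 500 mL contains the cells you need. Spin down enough extra to cover your normal recovery losses.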